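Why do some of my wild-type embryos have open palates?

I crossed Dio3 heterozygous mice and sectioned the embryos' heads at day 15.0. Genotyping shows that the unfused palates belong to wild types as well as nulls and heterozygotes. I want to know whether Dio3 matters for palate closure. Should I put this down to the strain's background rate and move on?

Best answer: Calling this background could erase a real phenotype. Dio3 inactivates thyroid hormone in the uterus and placenta, so wild types sharing a mutant pregnancy may themselves be delayed or malformed.

Repeat the intercross with concurrent wild-type × wild-type matings from your colony, matching breeder age and parity. Score palates blind. Compare nulls with wild-type littermates, then compare those littermates with embryos of wild-type parents, counting dams as replicates. That second comparison reveals what the whole litter shares. Collect near term too, since an open palate may simply close late.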